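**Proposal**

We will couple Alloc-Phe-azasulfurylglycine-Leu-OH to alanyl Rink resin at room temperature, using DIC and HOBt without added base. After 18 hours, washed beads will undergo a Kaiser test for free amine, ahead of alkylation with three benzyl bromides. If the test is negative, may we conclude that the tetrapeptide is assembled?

**Review**

You would be inferring a product from the disappearance of a reactant, while energising a fragile molecule. Conditions meant to do one job can also break bonds. Even a normally gentle discharge ion source fragments ketones in dry gas, probably through overly energetic protonation.

Here activation can transfer mainly Alloc-Phe, dropping the other two residues. That consumes amine too, so you would mistake deletion for success. Loss of the sulfonyl-bound hydrazide proton is the suspected trigger, but omitting base is no safeguard.

Please protect that nitrogen with Fmoc before cleaving the fragment's tert-butyl ester, which permits intact coupling. Retain Alloc, cap after coupling, and only then remove Fmoc with 20% piperidine. Before alkylating, analyse a cleaved sample by LC-MS, comparing the target with any peak 207 Da lighter.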